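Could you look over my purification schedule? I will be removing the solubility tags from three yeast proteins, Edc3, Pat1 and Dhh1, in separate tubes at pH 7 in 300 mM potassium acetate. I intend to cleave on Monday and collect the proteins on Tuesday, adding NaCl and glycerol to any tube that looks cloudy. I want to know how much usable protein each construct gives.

Test an arginine titration beside your salt and glycerol, and do it on Monday, about an hour after condensates appear. All three proteins condense in that buffer, even at submicromolar concentrations. Dhh1 condensates give way to NaCl or glycerol, but those of Edc3 and Pat1 resist both, at least at the doses screened. Arginine dissolves all three, and does so more readily at one hour than a day later. Your schedule could make two good constructs look poor.

Cleave a little of each protein first. Split it among buffer alone, NaCl, glycerol and several arginine concentrations, holding pH and protein concentration constant, and save a duplicate set to treat on Tuesday. Each protein needs its own titration. Check the samples by microscopy, spin them, and measure supernatant protein on a gel and in an activity assay. Put the same additives into never-condensed protein so that you can recognize inhibition of the assay.

Keep salt or glycerol wherever it returns active protein. For the rest, use the least arginine that does, on the day of condensation.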